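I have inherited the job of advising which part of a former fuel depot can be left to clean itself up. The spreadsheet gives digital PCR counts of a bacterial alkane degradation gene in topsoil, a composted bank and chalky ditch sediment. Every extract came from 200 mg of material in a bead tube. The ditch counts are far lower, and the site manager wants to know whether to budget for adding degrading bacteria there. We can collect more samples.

My recommendation depends on whether the ditch lacks bacteria or merely gives up less DNA. Solids in a bead tube can remove more DNA than their attached cells bring, even at this load. Keeping them may pay off in topsoil and compost while losing almost everything in sediment. One shared protocol therefore doesn't make these counts comparable.

I will spike replicates of each material with distinguishable gram-positive and gram-negative cells, about 10^7 each, and wait 15 minutes. After three gentle phosphate washes, each cleared at 500×g for 10 minutes, I will pellet the pooled liquid at 10,000×g for 30 minutes. Using identical buffers, I will extract pellet, solids and both together, then measure single-copy spike targets, diluting to check inhibition.

Percent recovery is 100 × copies per µL × elution volume in µL ÷ copies added. Wherever the pellet beats the combination, I will recount the degradation gene with the solids kept out.

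The evidence for this is thin and inconsistent, and fresh spikes probably detach more readily than residents, so I will compare native 16S yields and profiles too. My budget advice will wait for those results.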